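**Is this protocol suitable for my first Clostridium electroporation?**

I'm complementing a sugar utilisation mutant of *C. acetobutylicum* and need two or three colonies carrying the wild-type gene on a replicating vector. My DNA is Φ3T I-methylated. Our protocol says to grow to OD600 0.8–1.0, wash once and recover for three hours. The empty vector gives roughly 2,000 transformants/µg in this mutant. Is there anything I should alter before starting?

You can run it as written. You want a handful of colonies with a vector that replicates, and your mutant already transforms well enough to give thousands per cuvette.

Harvesting that late becomes a handicap with large libraries or suicide vectors, where every transformant counts. For those, people collect five times as much culture at OD600 0.2–0.25 and add a second wash. The improvement can be large, but it hasn't held in every lab, so check it with a control plasmid if you ever take on such a project.

For your complementation, do the following, keeping everything anaerobic.

1. Seed roughly 60 mL of 2×YTG with an actively growing overnight culture, and let it reach OD600 0.8–1.0 at 37°C.
2. Spin the cells down at 4°C for 10 minutes at 5,000 × g.
3. Give them a single wash with ice-cold 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ (pH 7.4), then suspend them in around 2 mL of it.
4. Put 590 µL into a prechilled 4 mm cuvette with 10 µg of your plasmid, and wait two minutes on ice. Set up another without DNA to check the selection.
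5. Deliver one pulse with the instrument set to 2.0 kV, 25 µF and infinite resistance.
6. Immediately add 1 mL of warm 2×YTG, tip that into 9 mL more and give it your usual three hours at 37°C.
7. Collect the cells at room temperature, resuspend in 0.5 mL and spread some neat and some in tenfold dilutions on selective clostridial growth medium.
8. Purify a few colonies by restreaking, and confirm the insert by PCR.

Your efficiency is the number of colonies divided by (micrograms used × fraction of the total plated). If it lands in the low thousands, the batch behaved normally and you can move on to your growth tests.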